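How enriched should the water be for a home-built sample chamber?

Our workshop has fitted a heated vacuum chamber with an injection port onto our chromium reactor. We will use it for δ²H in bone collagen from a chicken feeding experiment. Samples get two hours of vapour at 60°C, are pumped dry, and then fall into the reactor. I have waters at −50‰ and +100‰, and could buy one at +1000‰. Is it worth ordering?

Order the +1000‰ water and pair it with your −50‰ stock. In a directly coupled vacuum chamber on that schedule, collagen is likely to swap just 6% or so of its hydrogen, roughly 5–10%. A 1050‰ span then moves paired aliquots 60–65‰ apart. Your present span would give about 9‰, which is too small for a good estimate when each reading is uncertain by around 2.5‰.

Your existing waters might look adequate if you budget on the often cited 17–25%. However, that comes mainly from equilibration away from the instrument, perhaps with moisture returning during transfer. Cutting it in half for your low temperature still promises too much signal.

Give one aliquot each water, then work out f = aliquot gap / (α × water gap) for every bird, saying which fractionation factor α you chose. The corrected value is [δmeasured − f(α(δwater + 1000) − 1000)] / (1 − f).

Not every lab finds the same fraction, so try spare collagen in your chamber, with standards, before using the experimental material.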